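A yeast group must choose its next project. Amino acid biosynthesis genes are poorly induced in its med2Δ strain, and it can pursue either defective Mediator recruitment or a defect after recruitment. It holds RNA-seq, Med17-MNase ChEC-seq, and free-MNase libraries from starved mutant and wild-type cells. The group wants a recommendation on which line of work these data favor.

The choice turns on whether binding falls, so consider what generates the reads. Approximate upstream fusion signal as U = c × a × (1 + b), where c is that library's cutting of open DNA, a is local accessibility, and b is targeted cutting relative to background.

Free MNase has its own c, which the deletion can alter through expression or digestion. Depth scaling fixes total reads but leaves their distribution uncorrected. A k-fold control increase therefore subtracts log2(k) from log2(fusion/control), and could launch a recruitment project on an artifact.

An accessible, unbound transcription end site in the fusion library gives T = c × a′. Thus U/T = (a/a′)(1 + b), and c cancels. Changes track binding provided a/a′ holds steady.

If westerns or scaled control tracks differ between genotypes, measure U over 500 bp upstream of each start and T over 500 bp centered on each end. Compute D = log2(U/T) in mutant minus log2(U/T) in wild type. Separately, free MNase should show low ratios and D near zero.

Given that, negative fusion D across the biosynthesis genes favors recruitment, unless fusion abundance also fell. Unchanged enrichment favors a later step, although small losses can escape detection. Validation is limited, so confirm by ChIP before committing.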